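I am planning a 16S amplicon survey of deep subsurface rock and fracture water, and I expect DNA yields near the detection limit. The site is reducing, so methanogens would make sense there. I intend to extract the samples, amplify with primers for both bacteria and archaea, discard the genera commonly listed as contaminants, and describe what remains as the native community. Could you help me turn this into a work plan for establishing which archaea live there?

Put blanks through the same reagent lots and archaea-detecting primers as your samples, and sequence them. Archaea, methanogens among them, show up in extraction blanks, possibly as laboratory contaminants. Your filter would keep every unlisted one, so you could end up describing a methane-producing population from DNA that was never underground.

1. Arrange the field controls before sampling. Take field blanks and save any drilling or service water that contacts the material. This wider coverage is worth trying, though it may leave the source of some archaea ambiguous.

2. Include a few extraction blanks with the samples, and add no-template reactions at PCR. Record the lots, and run fresh blanks if a lot changes. Do not borrow another project's control data, because the organisms in controls vary between projects.

3. Amplify everything with one primer pair. Archaeal primers or V4V5 primers designed for both domains will pick up archaea in controls. Send every blank for sequencing, including those with no visible product.

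4. Resolve exact sequence variants in samples and controls together. A shared genus name can conceal different variants.

5. Before discarding anything, put each archaeal variant's counts in samples beside its counts in controls. Filtering inflates whatever remains: the new proportion is the old one divided by the fraction of reads retained. If you remove half the reads, a methanogen's share doubles with no gain in evidence.

6. Set aside variants that are comparably represented in blanks, along with any for which suitable controls are missing. Describe their origin as unresolved and base no metabolic claim on them, however well they suit a reducing site.

7. Identify the variants that recur in samples and appear in neither laboratory nor field controls. Report these as probable residents, and build your account of the site's archaea on them.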